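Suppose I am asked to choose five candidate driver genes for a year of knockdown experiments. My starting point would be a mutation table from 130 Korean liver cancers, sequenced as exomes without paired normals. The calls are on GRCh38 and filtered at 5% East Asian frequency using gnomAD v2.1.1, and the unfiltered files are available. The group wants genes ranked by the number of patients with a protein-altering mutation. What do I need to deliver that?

A ranking by patient count rewards anything that many people carry, including inherited alleles. On GRCh38, the older gnomAD annotation can miss very common ones, so a single polymorphism could lift a gene into our top five. I need to settle that before anyone orders reagents.

The main job is to return to the unfiltered files, normalize them, and add frequencies from a native GRCh38 release, v4.0 or later. An allele with no entry gets a missing value, because I have no grounds for calling it rare.

Next I will mark variants exceeding 5% in any of KOVA 2 or the East Asian groups of gnomAD exomes, gnomAD genomes, ExAC and 1000 Genomes. Known somatic hotspots stay eligible, and every marked row stays recoverable with its reason.

Since our choice may depend on the release, I will compare old and new annotations of those same calls. Newly excluded variants that pass quality filters and are common in genomes or local normals come out of the counts. Those with quality flags, few genotyped individuals or high frequency only in exomes get an artifact review before I call them germline. This inspection matters because the direct evidence for missed common alleles is just one insertion, and greater overall accuracy with the newer release is unproven.

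Then I will rerank and examine what supports each leading gene. I will look up any highly recurrent allele and check shortlisted variants in KRGDB, again at 5%. I also need comparable normal exomes run through the same pipeline for comparison. Where over half a variant's carriers show it in 40–60% of reads, I will mark it as possibly inherited.

I will choose the five genes from the rebuilt ranking, and hold back any whose place depends on a possibly inherited variant until matched normal DNA can be tested.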